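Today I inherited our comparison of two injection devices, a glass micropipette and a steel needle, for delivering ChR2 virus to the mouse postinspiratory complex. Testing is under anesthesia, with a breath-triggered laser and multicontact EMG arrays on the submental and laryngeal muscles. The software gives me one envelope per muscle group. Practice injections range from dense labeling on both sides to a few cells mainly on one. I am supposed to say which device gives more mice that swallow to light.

What will a poor injection look like on these arrays? My instinct says a flat submental envelope, but I can't count on that. Sparse, uneven expression can recruit both muscle groups with the laryngeal peak first, perhaps because the swallow generator is only partly engaged. Counting paired bursts would flatter the worse device. Filing them as laryngeal activation would conceal what went wrong. They need their own column.

I'll start each mouse with water to learn its normal timing. If it won't swallow, I'll check whether anesthesia is too deep.

Next I'll program 25 pulses at each of five lengths from 40 to 200 ms, with trigger delays covering the whole breath. Swallows come most readily in inspiration and early postinspiration, so late expiratory misses won't tell me much.

From the envelopes I need lag, meaning laryngeal peak time minus submental peak time, and whether activity continues after short pulses. I also need the slope of burst length against pulse length, fitted per mouse and pattern.

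Positive lag, continued activity and a flat slope make a swallow. Two clear bursts with negative lag, confined to the light and growing with it, make an atypical mixed response. Mostly laryngeal activity that follows the light is laryngeal activation, and silence is no response. Laryngeal activation can carry some submental signal, so I'll mark doubtful trials.

My rules must recognize the water swallows, but I won't match on size. Real light-evoked swallows can be about a third shorter, with half the submental amplitude.

Finally, I'll count labeled neurons per side on coded slides, compare response type with total and imbalance, and list atypical mice separately for each device. I won't set a cell cutoff, since the evidence is slim and doesn't separate scarcity from asymmetry. Lighting one side versus both in well-labeled mice would help me test that.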